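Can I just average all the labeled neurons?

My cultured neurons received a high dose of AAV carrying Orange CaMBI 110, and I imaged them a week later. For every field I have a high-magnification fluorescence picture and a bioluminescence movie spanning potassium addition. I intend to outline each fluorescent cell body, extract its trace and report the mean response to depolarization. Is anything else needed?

That mean would probably understate the response, because it could count failed sensor as unresponsive neurons. Heavy expression drives Orange CaMBI 110 into puncta. Cells containing them still fluoresce, so you would outline them, but they give little bioluminescence and no stimulus response.

Keep the movies closed and classify each cell as diffuse or punctate from its picture. Drop the punctate ones and state what fraction they were. For the remainder, subtract background to obtain L(t), fit unstimulated frames to B(t) = (B₀ − P)exp(−kt) + P, and calculate L(t)/B(t) − 1. Here B₀ is starting brightness, k is the decay rate from substrate consumption, and P is the plateau.

After a week you may have few diffuse cells left, and no calculation will rescue the others. In that case, repeat with fresh cultures on day 4 after transduction. At high doses even day 5 can be too late. The evidence for that cutoff is slim, and less virus may delay it, so follow the punctate fraction daily from day 3.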